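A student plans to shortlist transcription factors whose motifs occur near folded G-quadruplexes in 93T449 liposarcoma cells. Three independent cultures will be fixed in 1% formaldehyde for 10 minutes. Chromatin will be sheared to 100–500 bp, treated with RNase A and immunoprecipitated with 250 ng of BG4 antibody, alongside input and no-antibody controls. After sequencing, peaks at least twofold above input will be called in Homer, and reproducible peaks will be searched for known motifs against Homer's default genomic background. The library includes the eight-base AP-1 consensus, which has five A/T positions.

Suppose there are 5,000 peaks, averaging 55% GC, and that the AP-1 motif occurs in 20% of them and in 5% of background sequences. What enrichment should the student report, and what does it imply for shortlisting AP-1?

The peaks average 55% GC, compared with roughly 41% for the human genome, so base composition could in principle distort motif counts. For that to explain this result, the background would have to be poorly matched and the motif favoured by GC-rich sequence. Neither applies. Homer's default background is matched to the GC distribution of the target sequences, and the AP-1 consensus has A or T at five of its eight positions, so higher GC content would, if anything, make chance matches slightly rarer.

The enrichment is therefore 20% divided by 5%, or fourfold. About 1,000 of the 5,000 peaks contain the motif, against 250 expected. Chance variation in that expected count is only about 15 peaks, so the excess will remain highly significant after correction for the number of motifs tested.

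The student should report a fourfold enrichment over GC-matched background and shortlist AP-1 as a factor whose motif occurs near folded G-quadruplexes in 93T449 cells. Because JUN and FOS proteins share this motif, the entry should name the AP-1 family.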